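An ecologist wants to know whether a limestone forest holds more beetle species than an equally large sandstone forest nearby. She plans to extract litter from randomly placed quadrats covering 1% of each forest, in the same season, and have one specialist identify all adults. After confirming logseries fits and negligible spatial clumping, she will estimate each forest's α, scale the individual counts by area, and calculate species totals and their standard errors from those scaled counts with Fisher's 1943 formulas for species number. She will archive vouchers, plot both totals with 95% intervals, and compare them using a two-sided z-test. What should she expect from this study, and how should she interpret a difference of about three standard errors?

The field design should give a fair comparison of adult litter beetles in these two forests. Random quadrats, a common season and one identifier remove the obvious biases, and negligible clumping justifies scaling individuals by area. A good logseries fit cannot guarantee that the rarest, unseen species follow the same distribution, so the totals remain conditional on that model.

The more serious risk lies in the standard errors. Fisher's variance for species number is approximately α ln 2 for large counts, and describes repeated samples of the stated size. Inserting the scaled count treats the whole forest as though it had been collected. The standard error barely changes, even though the estimate now includes roughly α ln 100, or 4.6α, species that nobody observed. Error in α is magnified by that extrapolation, and the actual number of unseen species also varies around its expectation.

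For illustration, 5,000 beetles with α of 50 imply about 230 observed species and 460 in the forest. Fisher's formula gives a standard error near 6. Carrying his uncertainty in α through the extrapolation raises this to about 13, and treating the forest's actual total as a quantity to be predicted raises it to a little over 20. The exact factor depends on her counts, but the intervals are very likely to be several times too narrow. A difference of three nominal standard errors could be only about one real standard error, which equally rich forests would often produce.

She should keep the sampling and replace the error calculation with a parametric bootstrap: simulate whole logseries communities, sample 1%, refit α, extrapolate, and compare each estimate with its simulated true total. Those errors should supply the interval for the difference. Unless it excludes zero, the apparent difference is inconclusive, and even a clear one would distinguish these two forests without establishing bedrock as the cause.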